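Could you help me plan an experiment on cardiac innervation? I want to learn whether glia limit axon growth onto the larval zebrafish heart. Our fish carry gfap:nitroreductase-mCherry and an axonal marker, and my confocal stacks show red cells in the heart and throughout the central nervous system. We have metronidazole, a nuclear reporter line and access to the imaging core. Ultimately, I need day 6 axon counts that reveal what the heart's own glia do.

A cell expressing nitroreductase dies only if enough prodrug reaches it, so delivery can separate populations that your promoter cannot. A bath would expose central glia and leave the axon counts ambiguous. Blood from the caudal vein goes to the heart first, which may explain why injection there can work despite extensive later dilution and the drug's access to the brain.

1. Cross in the nuclear reporter so you can count glia.
2. Inject metronidazole or matched vehicle into that vein within days 3 to 5. Pilot dose and frequency to find the mildest regimen that depletes cardiac cells.
3. Image heart and retina at day 6. Express each organ's loss as 1 − treated mean / vehicle mean, using background-corrected mCherry.
4. Begin with roughly eight larvae per arm for cardiac depletion. Sparing is less well established, so size that comparison as 16 × (standard deviation / smallest important difference)², and examine the brain and spinal cord too.
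5. Count axons, then repeat with laser ablation and sham controls. Agreement would argue against drug toxicity or central damage.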